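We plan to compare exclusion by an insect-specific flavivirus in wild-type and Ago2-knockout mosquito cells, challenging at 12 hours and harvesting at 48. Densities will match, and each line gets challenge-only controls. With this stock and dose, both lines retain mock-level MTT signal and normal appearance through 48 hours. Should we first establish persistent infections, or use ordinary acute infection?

You are treating cells that lack a defence and then measuring a drop in output, so it is fair to ask whether injury could cause the drop. Acute infection can badly damage mosquito cells without RNA interference, probably imitating exclusion and making Ago2 look dispensable despite matched densities and controls.

That requires the cells to deteriorate before harvest. Yours stay comparably healthy at the same dose for the whole experiment, which is the condition under which this comparison works.

Use acute infection. Persistent cultures could take 10–30 passages and aren't needed for this question. Calculate log10(challenge-only titre / pre-infected titre) for each line, and compare those values to judge Ago2's contribution at 48 hours.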